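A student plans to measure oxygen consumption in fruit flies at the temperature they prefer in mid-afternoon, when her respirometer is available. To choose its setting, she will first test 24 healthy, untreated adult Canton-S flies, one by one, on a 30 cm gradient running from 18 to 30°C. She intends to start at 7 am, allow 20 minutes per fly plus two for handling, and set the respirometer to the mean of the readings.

Question 1. Will that mean give the right setting?

It will tend to be too cool. Testing would take nearly nine hours, mostly before mid-afternoon, and Canton-S flies prefer cooler temperatures earlier in the day.

Question 2. Must each fly wait so long?

No. Single Canton-S adults on a 30 cm gradient give nearly the same average after three minutes as after 10–20.

Question 3. What should she do?

She should read each fly at three minutes, test all 24 between 2:30 and 4:30 pm, and set the respirometer to that mean.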